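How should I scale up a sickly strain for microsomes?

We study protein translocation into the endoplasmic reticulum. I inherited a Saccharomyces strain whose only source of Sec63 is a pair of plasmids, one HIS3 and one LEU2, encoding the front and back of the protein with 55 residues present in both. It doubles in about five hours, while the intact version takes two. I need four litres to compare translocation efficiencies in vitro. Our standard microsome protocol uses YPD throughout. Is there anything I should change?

Replace YPD with medium lacking both histidine and leucine at every stage, from the maintenance plate to the final overnight culture.

It may seem that an essential protein provides its own selection, but survival requires only Sec63 function. The duplicated coding segment could let the plasmids rebuild an intact gene, after which one plasmid is expendable. With your doubling times, the ratio of repaired to split cells would rise by 2^[24 × (1/2 − 1/5)], or about 150-fold, per day. Your microsomes would then look more competent than they should.

1. Make synthetic medium with 0.67% yeast nitrogen base, 2% glucose and supplements omitting histidine and leucine. Streak from an early frozen stock onto plates of it, and begin at 30°C.
2. Give the intact control both markers, using an empty vector if necessary, and grow it in the same medium.
3. Measure the doubling time under selection, and allow that time × log2(target OD/starting OD) per stage. For example, expand a starter to 200 mL at OD600 1.0, then dilute to four litres at 0.05. At five hours per doubling, you will reach 0.8 in twenty hours.
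4. Collect the cells while your growth curve is still logarithmic. Get extra yield from extra volume, and be suspicious of a flask that finishes early.
5. Immunoblot each microsome batch next to the control with antibodies covering both pieces. Throw out batches containing full-length Sec63, because a recombinant that kept both markers would survive selection.

Don't assume you can just trim away the overlap, as the pieces may need it for stability. Rich plates are fine for endpoint spot tests if you never propagate cells from them.

Support for this precaution is limited, and recombination is the likely explanation without being proven. Your blots will show whether it is working for Sec63.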